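Tiny droplets that touch without merging can appear when a sticky protein domain is dissolved at high concentration. Dilution can enlarge them and make the sample cloudier, possibly by easing contacts that stall growth.

A plant extract can likewise make intestinal cells leak at low doses while seeming gentle at high ones, possibly because its harmful ingredients come out of solution. In both cases, adding material reduces the measured response.

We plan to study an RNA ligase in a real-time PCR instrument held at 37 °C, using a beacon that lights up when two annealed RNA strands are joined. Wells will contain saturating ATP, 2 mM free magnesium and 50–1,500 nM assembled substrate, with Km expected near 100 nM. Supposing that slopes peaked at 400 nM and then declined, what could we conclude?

A reversal at high loading may reflect how the loaded material behaves among its own kind, whatever the mechanism.

| Material increased | Reading that drops | Tempting inference |
|---|---|---|
| Protein | Cloudiness | Less has condensed |
| Extract | Leakage | Lower doses are safe too |
| Beacon | Brightening rate | Substrate inhibits the ligase |

We could conclude only that fluorescence rises more slowly. True ligation might be underestimated, making any fitted Ki spurious.

The beacon itself can set the upper limit. One DNA ligation beacon shows lags and falling rates above about 300 nM, despite no inhibition to 1,200 nM in limited gel evidence. For RNA this remains a suspicion. Refill the series at about 10–225 nM, even if that stops near twice Km. Then run end-labelled, quencher-free substrate across the full range, stop early and use a urea gel. Multiply fraction ligated by substrate concentration, and fit inhibition only if this amount also declines.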